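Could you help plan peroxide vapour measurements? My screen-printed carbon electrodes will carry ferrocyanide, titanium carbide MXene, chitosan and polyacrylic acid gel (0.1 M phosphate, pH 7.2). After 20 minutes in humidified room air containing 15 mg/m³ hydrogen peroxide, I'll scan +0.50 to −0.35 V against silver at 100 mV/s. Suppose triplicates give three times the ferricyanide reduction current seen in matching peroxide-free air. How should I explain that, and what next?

The hydrated gel absorbs peroxide, which oxidises ferrocyanide to ferricyanide, nominally two ions per peroxide molecule. Ferricyanide accumulates during exposure and is reduced on the cathodic sweep, with MXene providing conductivity and chitosan holding the film. Starting at +0.50 V also generates some ferricyanide, but your matched blanks undergo the same scan, so that contributes background without explaining the increase.

The threefold current is therefore a response to peroxide vapour, consistent with collection and mediated detection. Next, calibrate the blank-subtracted current across several concentrations at 20 minutes, keeping humidity and scan timing fixed, and estimate the detection limit from blank variability. Then vary collection time and test likely interferents, such as ozone.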